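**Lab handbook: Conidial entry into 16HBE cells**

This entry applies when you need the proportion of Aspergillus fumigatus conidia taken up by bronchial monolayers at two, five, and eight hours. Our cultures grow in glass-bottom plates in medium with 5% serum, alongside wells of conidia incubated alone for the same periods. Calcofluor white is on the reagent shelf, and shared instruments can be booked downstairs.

1. Stain conidia with calcofluor before infection, simply to locate them. Staining afterward inflates uptake, because external conidia in coculture can be dimmer than even time-matched, cell-free controls.
2. Fix at each time point and apply fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes) to reveal host membranes.
3. Collect full-depth confocal z-stacks, because single planes make surface conidia look engulfed.
4. Count conidia as internal only when orthogonal views show complete enclosure.
5. Report 100 × internal / (internal + surface-bound), since washing removes much of the inoculum.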